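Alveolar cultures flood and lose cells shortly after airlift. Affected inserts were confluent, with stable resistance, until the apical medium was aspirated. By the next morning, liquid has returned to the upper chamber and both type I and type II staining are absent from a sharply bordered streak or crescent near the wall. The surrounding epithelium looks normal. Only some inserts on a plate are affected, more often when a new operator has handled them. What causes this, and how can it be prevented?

The likeliest cause is the aspirator tip scraping the epithelium or sucking off a patch during airlift. A sharp wound that removes both cell types and tracks with the operator is typical of mechanical damage, and basal medium then leaks through the gap.

Tilt the plate and remove medium with a P200, resting the tip on the wall above the membrane. Leave the last thin film, and have new operators practise on spare inserts. Keep the basal volume at the manufacturer's airlift recommendation.

To confirm, inspect inserts and measure resistance just before aspiration and again with medium gently replaced, keeping electrodes off the membrane. An immediate defect points to handling. Small wounds may reseal after a few days submerged, but discard punctured inserts and exclude damaged ones from barrier experiments.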